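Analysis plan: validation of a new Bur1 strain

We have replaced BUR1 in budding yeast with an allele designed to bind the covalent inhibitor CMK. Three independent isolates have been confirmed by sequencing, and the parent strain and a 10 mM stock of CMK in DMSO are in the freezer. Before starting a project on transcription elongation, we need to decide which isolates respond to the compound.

The primary endpoint will be colony growth on YPD agar containing 10 µM CMK. Liquid growth rates could wrongly exclude a good isolate, because inhibition after one dose starts fading within about one cell cycle. Plates can hold back growth for days.

We will match the densities of the isolates and parent, then spot threefold dilutions, reaching separate colonies, on CMK and 0.1% DMSO plates. Plates will be kept at 30°C and photographed daily for two to three days.

Colony size and the last growing dilution will be scored against each strain's own DMSO control. An isolate passes if it grows on DMSO but barely or not at all on CMK, provided the parent is unaffected.

For confirmation, we will immunoblot Rpb1 linker phosphorylation before and 15 minutes after giving log-phase cells 20 µM CMK. For longer treatments, we will try redosing all strains every 20–30 minutes and verify inhibition by blot.

Because results vary between laboratories, we will also sample through 90 minutes after a single dose to establish our own window.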